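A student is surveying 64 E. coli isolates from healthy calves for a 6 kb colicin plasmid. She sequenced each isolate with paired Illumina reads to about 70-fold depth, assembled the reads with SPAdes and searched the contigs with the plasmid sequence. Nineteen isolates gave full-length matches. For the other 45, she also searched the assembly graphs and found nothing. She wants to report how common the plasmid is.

**1. Has she shown that 45 isolates lack the plasmid?**

No. SPAdes can discard a whole plasmid even when the reads suffice to rebuild it. Contigs and the final graph come from the same simplification, so both can be empty for the same reason. Neither her depth nor her 19 successes excludes this.

**2. What should she do next?**

She should map each negative isolate's trimmed reads to the plasmid and that isolate's assembly together, so shared sequences register as ambiguous. Breadth is covered plasmid bases divided by plasmid length. Relative depth is median plasmid depth divided by median chromosomal depth. With thresholds set from confirmed carriers and negative controls, nearly complete breadth at carrier-like depth means presence. Coverage of mobile elements alone does not. She should reassemble with plasmidSPAdes, especially where mapping is positive, and settle doubtful cases by PCR on the sequenced extract.

**3. What can she report?**

For now, prevalence is at least 19 of 64. After checking, adequately sequenced isolates without plasmid-specific coverage become "not detected in the reads", which still allows for loss before sequencing.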